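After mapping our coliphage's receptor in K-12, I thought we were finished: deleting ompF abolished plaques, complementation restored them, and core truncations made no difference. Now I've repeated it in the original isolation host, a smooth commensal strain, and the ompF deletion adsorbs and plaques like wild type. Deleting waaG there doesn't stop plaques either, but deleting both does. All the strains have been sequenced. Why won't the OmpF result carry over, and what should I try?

Most likely O antigen, which K-12 lacks, hides OmpF in the commensal, so your phage uses a core sugar or the O antigen itself. Deleting waaG removes both but also uncovers OmpF, so plaques can persist even if wild-type infection strictly needs the core. Alternatively, both routes may be open in wild type.

Identify your core type from the genome and, if possible, delete a side-branch transferase to alter the core while keeping O antigen. Check for a normal O antigen ladder on a silver-stained gel. Resistance reversed by complementation implicates that sugar, while sensitivity leaves the other core sugars open.

Also delete waaL, which removes O antigen but preserves the core, in the commensal and its ompF mutant. If the double plaques, map the outer core by stepwise truncation. Resistance wouldn't prove O antigen is the receptor, since core binding might suffice only in smooth cells. Measure adsorption alongside plating efficiency, even on strains that plaque.

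Complement the ompF waaG double with each gene separately, as either should restore infection. Since deep truncations can also deplete other outer membrane proteins, test binding to purified LPS too. If wild-type and waaL LPS block adsorption but waaG LPS doesn't, the phage binds the core.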